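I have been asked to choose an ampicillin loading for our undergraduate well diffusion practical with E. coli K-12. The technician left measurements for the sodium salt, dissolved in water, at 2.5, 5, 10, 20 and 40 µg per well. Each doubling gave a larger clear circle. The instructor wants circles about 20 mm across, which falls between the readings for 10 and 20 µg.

I should fit squared zone width, measured from the well edge, against log dose and interpolate to the target. I would hesitate with a hydrophobic peptide delivered in organic solvent, because its zone can shrink to nothing as loading increases, and I would need to locate both ends of its active range. But sodium ampicillin dissolves readily in water, and these circles grow at every step. The ordinary curve applies across the measured doses. I will read off the loading and give it to the instructor.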